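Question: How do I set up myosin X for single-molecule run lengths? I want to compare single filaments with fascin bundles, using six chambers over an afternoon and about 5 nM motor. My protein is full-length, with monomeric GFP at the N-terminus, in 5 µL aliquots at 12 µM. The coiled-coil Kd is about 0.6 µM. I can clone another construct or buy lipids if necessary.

Best answer: Your protein is stored where pairing is favoured and watched where it isn't. Whenever that is so, the sample's age matters as well as its concentration, because an equilibrium formula describes only what remains after the old complexes have had time to break up.

The formula gives under 2% pairing at 5 nM, but your aliquots begin at about 85%. It may badly undercount the dimers in the first minutes and steer you into needless cloning. That has its own cost, since some fusions move at half the native speed or less on bundles.

Use what you have. Full-length myosin X diluted immediately before loading gives ample runs with no zipper, cargo or lipid. Slow dissociation is the likely reason, though it is unproven. Neither autoinhibition nor a lifetime guessed from the Kd is grounds for expecting an empty field.

Finish preparing each chamber before touching the motor. Then dilute from 12 µM to 5 nM in two quick steps, 1:40 and 1:60, and load at once, keeping neither tube for the next chamber. With 1 mM ATP, film at 5–10 frames per second for a few minutes. To find your working window, move through unbleached fields and count runs per actin length per minute against time since dilution.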